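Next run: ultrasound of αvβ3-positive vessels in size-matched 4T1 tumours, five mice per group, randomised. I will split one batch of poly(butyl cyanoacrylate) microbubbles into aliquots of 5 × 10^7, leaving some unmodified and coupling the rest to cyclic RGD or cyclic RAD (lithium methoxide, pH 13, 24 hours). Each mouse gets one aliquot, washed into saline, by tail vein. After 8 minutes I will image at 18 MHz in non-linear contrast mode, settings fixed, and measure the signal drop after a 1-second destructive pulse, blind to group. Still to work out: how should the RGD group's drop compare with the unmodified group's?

The drop after the destructive pulse measures intact, gas-filled bubbles in the imaging plane, whether bound or still circulating. RGD should increase it through αvβ3 binding, provided each group receives a similar number of echogenic bubbles. Here the aliquots are counted before coupling, and only the peptide aliquots undergo the reaction, so survival of that step matters.

A small surface peptide should barely alter shell mechanics, and washing into saline should cause modest losses in every group. The base is much more serious. A pH of 13 corresponds to roughly 0.1 M hydroxide, which hydrolyses the butyl esters of poly(butyl cyanoacrylate) to water-soluble carboxylates and promotes unzipping of the backbone. The shell is only tens to a few hundred nanometres thick, the base is in vast excess, and exposure lasts a full day. The shell need not dissolve completely, since a defect is enough to release the gas. Even a fivefold targeting advantage would be cancelled by losing 80% of the bubbles, and near-total loss is more likely under these conditions.

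The RAD control would suffer the same damage. Similar, very low signals in both peptide groups could therefore be misread as failed targeting or absent αvβ3, when hardly any contrast agent had been injected.

As planned, the RGD group's drop will probably be smaller than the unmodified group's and close to noise, as will the RAD group's. Unmodified bubbles should still give a small drop from residual circulation and non-specific retention. Before any mice are used, the coupling should be moved to mild conditions, around pH 8, with peptide attachment, size distribution and phantom echogenicity confirmed. Doses of 5 × 10^7 intact bubbles should be counted after the final wash. Only then should RGD be expected to exceed both controls.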